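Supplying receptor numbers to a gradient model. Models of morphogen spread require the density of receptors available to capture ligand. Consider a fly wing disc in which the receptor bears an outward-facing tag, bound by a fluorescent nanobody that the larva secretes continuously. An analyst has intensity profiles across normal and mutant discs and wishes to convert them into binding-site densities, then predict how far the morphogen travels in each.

Raw intensity can reverse the prediction. Internalized nanobody may keep fluorescing despite acidification and proteolysis, so an uptake-defective disc can look darker while displaying more receptor. First determine the surface fraction in each genotype and region: sum diffuse membrane and punctate fluorescence, identify internal puncta with endosome markers, and divide surface signal by the total. Multiply each profile by its fraction to obtain relative surface densities. Uncorrected profiles suffice only where membrane signal dominates. Because internal dominance has limited experimental support, validate the inputs by cold surface labeling before fitting.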